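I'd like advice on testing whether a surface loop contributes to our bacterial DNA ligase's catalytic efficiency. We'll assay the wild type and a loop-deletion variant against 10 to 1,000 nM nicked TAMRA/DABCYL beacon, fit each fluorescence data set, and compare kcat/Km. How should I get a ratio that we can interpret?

Your ratio depends on two sound fits. Above approximately 300 nM, beacon traces can lag and apparent rates can fall, lowering fitted kcat and Km. Don't assume those errors cancel.

Inspect both enzymes' traces beside nicked and sealed standards. If you find a lag, downturn or nonlinear standard, measure early product by urea gel with quencher-free DNA (fraction ligated × substrate concentration). Consider inhibition only if gel rates also decline. If they hold up, fit both enzymes below the affected concentrations, taking about 10–225 nM as your default, and report the ratio of apparent efficiencies.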